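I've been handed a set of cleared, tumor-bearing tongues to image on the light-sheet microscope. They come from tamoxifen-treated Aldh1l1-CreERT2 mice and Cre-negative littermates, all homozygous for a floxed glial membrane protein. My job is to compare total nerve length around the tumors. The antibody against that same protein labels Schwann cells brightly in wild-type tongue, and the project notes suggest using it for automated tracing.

That tracing assumes deletion stays out of nerves. But tongue Schwann cells can express Aldh1l1, so I should expect dimmer Cre-positive bundles, which the software could mistake for missing nerves. I'll trace with S100 instead, then measure background-subtracted target intensity inside that mask and compare genotypes with one value per mouse. I'll also co-stain reserved tissue for Aldh1l1 and S100. With evidence from only one floxed protein, I can't predict how much dimming to expect. If there is none, I'll check brain induction and nerve recombination before declaring these cells untouched.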